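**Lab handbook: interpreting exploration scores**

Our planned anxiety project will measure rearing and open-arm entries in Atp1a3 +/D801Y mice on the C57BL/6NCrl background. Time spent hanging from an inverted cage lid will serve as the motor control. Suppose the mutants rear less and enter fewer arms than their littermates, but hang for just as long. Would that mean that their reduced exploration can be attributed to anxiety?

It would not. This line can match wild types in lid time while falling much sooner from a thin rod, where the mutants struggle to raise their hindlimbs and rarely last a minute. A deficit that large could affect exploration. Complete these steps before interpreting the scores.

1. **Record the lid test with feet and tail in view.** Score movement, hind paw hooking and tail wrapping beside fall time. Wild types usually climb about, whereas mutants move less and sometimes use these extra holds, which probably help them remain attached.

2. **Add the rod if holding styles differ or most animals reach the limit.** In either case, equal times are poor grounds for excluding a motor problem. Use the same mice so that a difference between cohorts cannot explain the outcome. Balance the order and allow rest to limit the influence of practice and fatigue.

3. **Reproduce the entire apparatus.** Secure a metal rod, 3 mm in diameter and 36 inches long, between posts 24 inches over padding. Run three trials of at most 60 seconds. Support, height and movement demands all differ from the lid, so a partial copy might omit something that matters.

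4. **Log fall time, hindlimb lifting and travel.** Mark arrival at a post as success. Wild types typically inch there upside down, and a quick escape must not be entered as a short hang.

5. **Compare genotypes on each task.** Earlier mutant falls from the rod alone mean that our motor control is missing a deficit.

6. **Follow up that mismatch.** Lengthen the lid test to several minutes, since the limit might conceal an endurance difference. Use a grip meter too, because rod failure could reflect poor coordination, poor trunk control or dystonia as well as weakness.

If the rod shows impairment, report reduced exploration alongside the motor deficit, and assess anxiety with a measure that depends less on movement.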